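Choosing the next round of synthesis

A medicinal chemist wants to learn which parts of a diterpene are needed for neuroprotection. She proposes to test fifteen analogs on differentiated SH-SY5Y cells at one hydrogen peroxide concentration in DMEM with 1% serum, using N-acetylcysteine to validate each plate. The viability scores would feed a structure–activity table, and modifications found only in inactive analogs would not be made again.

Such a table requires trustworthy negatives. In these cells, carnosic acid appears inactive in DMEM yet protects in Neurobasal/B27, where peroxide injures more. N-acetylcysteine passes in both. Should any analog behave like carnosic acid, useful chemistry would be abandoned.

Run a peroxide series in both media, including 5 µM carnosic acid, and measure viability and LDH release. Express rescue as a percentage of the damage from peroxide alone, then compare media at equally damaging doses. Plan the synthesis afterward, counting protection in either medium as activity.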